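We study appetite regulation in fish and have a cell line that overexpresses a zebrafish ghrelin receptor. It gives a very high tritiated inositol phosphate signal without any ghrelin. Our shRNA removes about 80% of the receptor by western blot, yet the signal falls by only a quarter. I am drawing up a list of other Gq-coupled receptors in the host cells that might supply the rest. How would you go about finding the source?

Test the remaining ghrelin receptor first. Highly constitutive receptors can act as though they have a large reserve, probably because downstream components saturate, so a fifth of the protein could explain your whole reading.

1. Compare your cells with receptor-negative cells and a coupling-defective version. If both give similarly low readings, the residual signal depends on your receptor. Deeper knockdown cannot settle this, since undetectable protein may still signal.
2. Vary expression widely, quantifying the remaining protein fraction, R, against diluted lysate at several exposures.
3. In matched wells, divide inositol phosphate counts by total incorporated label. Calculate S = (knockdown − negative)/(control − negative).
4. Fit S = R(1 + K)/(R + K), where K is the expression giving half-maximal output, and check the fit at low R.
5. Sample several times in lithium chloride to see whether substrate runs short.

With K = 0.1, R = 0.2 predicts roughly three quarters of the signal, much as you see. That K is only a tentative figure for US28, so determine yours before screening other receptors.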